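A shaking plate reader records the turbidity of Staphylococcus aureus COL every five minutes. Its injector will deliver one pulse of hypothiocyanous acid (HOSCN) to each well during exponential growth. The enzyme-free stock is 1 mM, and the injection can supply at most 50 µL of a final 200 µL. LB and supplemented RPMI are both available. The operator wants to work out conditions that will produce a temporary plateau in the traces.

Fill the wells with LB. The reason follows from the dose ceiling, which is 1 mM × 50/200 = 250 µM. A plateau appears only if the inhibitory dose lies within that ceiling. RPMI's scarcity of thiols suggests it would need less oxidant, yet 250 µM barely affects growth there, whereas 135–250 µM stalls LB cultures for roughly one to two hours. LB therefore puts a plateau within reach. Titrate up to the ceiling at equal injection volumes. Because this unexplained ranking rests on one strain, include RPMI wells to confirm it in your plates.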